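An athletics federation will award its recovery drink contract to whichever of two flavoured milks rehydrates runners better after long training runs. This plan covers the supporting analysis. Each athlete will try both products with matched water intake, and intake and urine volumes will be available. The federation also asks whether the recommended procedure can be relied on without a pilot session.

We will log stool frequency, consistency and approximate mass throughout urine collection, entering zero for none. Flavoured milk is partly malabsorbed after long runs, sometimes causing diarrhoea, and (intake − urine)/intake counts that water as retained.

That accounting, and the rule below, need no pilot. Whether stool losses differ enough to change the winner cannot be assumed and must be measured.

We will recommend the lower-urine product if its extra stool is small beside its urine saving. If the two are comparable, we will report the ranking as unresolved and defer the award, unless stool water can be measured and subtracted.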